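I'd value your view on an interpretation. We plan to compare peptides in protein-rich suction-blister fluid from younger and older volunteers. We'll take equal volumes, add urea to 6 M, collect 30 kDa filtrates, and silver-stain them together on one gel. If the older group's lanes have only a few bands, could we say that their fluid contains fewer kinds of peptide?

Uneven staining would be most people's objection, but using one gel largely removes it. My concern is that you will see only what your preparation delivers. Where recovery is selective and varies between groups, a handling loss can resemble biology. Crab hormone stores can seem emptied at molting merely because the hormone-rich bits of a newly fragile organ are missed in dissection.

Your equivalent of those bits would be peptides caught on retained proteins or the filter. Both groups could read low, perhaps unequally, so you could claim only that urea recovered fewer bands.

Re-extract before saying more. Wound fluid gives poor recovery in urea alone, and adding 0.05% RapiGest or 0.1% trifluoroacetic acid brings out more bands and identifications, probably by weakening attachment. To find out whether blister fluid does likewise, split samples from both age groups among plain urea and urea with each additive. Incubate for 30 minutes, then filter. If the sparse lanes fill in, extraction was limiting, and you should repeat the age comparison in whichever buffer yields the most unique peptides.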